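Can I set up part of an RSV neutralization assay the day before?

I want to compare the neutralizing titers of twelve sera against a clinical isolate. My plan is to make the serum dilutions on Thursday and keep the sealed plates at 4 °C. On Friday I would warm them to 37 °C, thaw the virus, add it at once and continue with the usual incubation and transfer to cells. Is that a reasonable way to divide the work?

Yes, it is. The refrigerator causes trouble in RSV assays when the virus itself is stored there. A cold-sensitive clinical isolate left in suspension at 4 °C for a day loses over half of its prefusion F signal and practically all of its infectivity. Your overnight plates contain only diluted serum, and antibodies keep well under those conditions. The virus is thawed just before use and goes into warm wells, so it never sits in a chilled suspension. Make the dilutions on Thursday, refrigerate them and run Friday's assay exactly as you describe.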